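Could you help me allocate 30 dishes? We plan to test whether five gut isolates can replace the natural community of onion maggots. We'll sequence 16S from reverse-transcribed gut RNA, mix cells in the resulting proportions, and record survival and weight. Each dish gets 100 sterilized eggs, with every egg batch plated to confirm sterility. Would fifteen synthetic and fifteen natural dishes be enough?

Contaminated eggs are what most people would ask about, but your plating covers that.

Before dividing dishes, look at the recipe they all inherit, which uses the amount of a cell component as a head count. If that amount differs among members, the recipe is biased, and replication only measures the wrong mixture more precisely.

Ribosome-rich taxa loom large in RNA, so you may overdose the leader and shortchange the rest. Fifteen dishes could then convincingly condemn useful strains. An RNA-based mixture can be worse for survival than no bacteria, even when the same strains support larvae in DNA-based ratios.

Base the recipe on DNA from replicate gut pools, rescaling the five mean abundances to total 100%. Then assign eight dishes to that mixture, eight to the natural community and eight to no bacteria, which lets you tell harm from missing benefit. Since not every lab sees this effect, check it by giving the last six your RNA recipe at the same total dose. Analyse survival and weight with the dish as the replicate.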